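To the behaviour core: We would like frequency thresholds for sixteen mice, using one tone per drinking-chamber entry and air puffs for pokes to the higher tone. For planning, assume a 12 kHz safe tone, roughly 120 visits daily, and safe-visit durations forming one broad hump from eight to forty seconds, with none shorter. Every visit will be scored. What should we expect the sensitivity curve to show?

Whenever everything goes into one average, we ask whether it includes an unresponsive fraction that would flatten the result. In Fabry mouse kidney, for instance, lipid forms that resist therapy make treatments look more similar than they are.

The equivalent in these chambers is a separate cluster of in-and-out visits, probably made without meaning to drink. Counted as withholding, they swell false alarms, depress d′ and push thresholds upward. That requires such a cluster to exist, and your distribution has a single hump with nothing under eight seconds.

On your assumptions, expect d′ to decline as the tones converge, without that downward bias. We will use all visits, calculate d′ from each mouse's hit and false-alarm rates on the same days, and report where it crosses 1.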